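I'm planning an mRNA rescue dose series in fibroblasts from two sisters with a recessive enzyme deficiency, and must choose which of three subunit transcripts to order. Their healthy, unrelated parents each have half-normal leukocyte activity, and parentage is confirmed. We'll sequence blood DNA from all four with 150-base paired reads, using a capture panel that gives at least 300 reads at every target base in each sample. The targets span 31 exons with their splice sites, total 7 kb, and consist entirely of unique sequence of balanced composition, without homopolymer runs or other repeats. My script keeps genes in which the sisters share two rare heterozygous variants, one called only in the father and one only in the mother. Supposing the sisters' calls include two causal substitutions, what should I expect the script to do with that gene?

The script should keep the gene if each substitution is called in a different parent, so the question is what could break that pattern.

A carrier parent might be missed through chance sampling. At 300 reads, however, a heterozygote should give about 300 × 0.5 = 150 variant reads, with a standard deviation of √(300 × 0.5 × 0.5), or about 9. Assuming the caller needs 20% of reads, or 60, the margin is (150 − 60)/9 = 10 standard deviations. Even with only a third as many independent reads, it would be (50 − 20)/5 = 6.

Systematic loss is also implausible. A single substitution barely affects hybrid capture, and unique, balanced sequence without repeats removes the usual causes of mismapping and miscalling. Those same features make a false heterozygous call in the other parent very unlikely.

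One variant might instead have arisen in a parent's germline and be absent from blood. That can produce two affected siblings, but both parents have half-normal activity in leukocytes, which points to each carrying a defective allele in the very tissue you are sequencing. Confirmed parentage removes the other obvious reason for a missing parental allele.

Could both variants come from one parent, or one occur in both? Two on the same chromosome would leave the other parent's low activity and the sisters' disease needing a third defect, while a parent with one on each chromosome should be affected. Homozygosity would fail your filter, but two distinct causal substitutions from two carriers make the sisters compound heterozygotes.

I would therefore expect, with high confidence, that the script will keep the gene, showing one paternal and one maternal substitution shared by both sisters. Run it as written and order the transcript for that subunit.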